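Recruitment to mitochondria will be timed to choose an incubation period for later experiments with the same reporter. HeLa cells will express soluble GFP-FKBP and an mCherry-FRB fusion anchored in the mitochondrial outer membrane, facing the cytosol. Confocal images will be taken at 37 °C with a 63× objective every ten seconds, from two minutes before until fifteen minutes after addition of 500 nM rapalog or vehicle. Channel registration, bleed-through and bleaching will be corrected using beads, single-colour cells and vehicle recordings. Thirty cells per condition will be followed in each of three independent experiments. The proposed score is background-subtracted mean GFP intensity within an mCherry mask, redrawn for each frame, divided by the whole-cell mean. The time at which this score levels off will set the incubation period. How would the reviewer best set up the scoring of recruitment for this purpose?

The score has to show when recruitment stops changing, so it need not equal the fraction of GFP bound. That distinction matters because a mitochondrial mask inevitably includes some cytosol at confocal resolution. The ratio will start near one and rise to a ceiling that depends partly on how much of the cell the mask occupies. Ceilings will differ between cells, but each trace will still flatten when redistribution ends.

Mitochondrial movement could corrupt a fixed mask, but this one is redrawn in every frame from a channel that marks the organelle regardless of recruitment. Dividing by the whole-cell mean largely cancels brightness differences and uniform bleaching, while the stated controls cover registration and bleed-through. Bringing GFP close to mCherry may quench some GFP through energy transfer. That would modestly alter the height and shape of the curve, but the quenching follows binding and stops changing when binding does.

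Could the score flatten while recruitment continues? Detector saturation would do this as GFP concentrates, although ordinary exposure settings with headroom prevent it. Running out of free FRB anchors would also flatten the trace with GFP still in the cytosol, but that is a real endpoint for this reporter, and the later experiments use the same one. Ten-second sampling is ample for choosing an incubation measured in minutes. Fifteen minutes is likely to suffice at this rapalog concentration, and a trace still rising at the end would be plainly visible.

None of these effects is likely to shift the plateau enough to change the decision, and a more elaborate score would add segmentation choices without improving the timing. Ninety treated cells across three experiments will also show how much that timing varies. The reviewer can confidently keep the score as proposed, plot it for each cell against time from addition, and choose an incubation by which nearly all responding cells have levelled off in all three experiments. That period will apply at the same dose and temperature and at comparable expression levels.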